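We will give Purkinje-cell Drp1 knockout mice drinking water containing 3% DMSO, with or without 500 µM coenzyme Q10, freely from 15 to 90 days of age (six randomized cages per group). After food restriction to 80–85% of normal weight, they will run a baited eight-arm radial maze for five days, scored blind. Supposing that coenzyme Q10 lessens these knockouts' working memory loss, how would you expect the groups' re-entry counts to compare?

A re-entry is counted when a mouse returns to an arm already visited in that trial, so it reflects memory but also requires movement and appetite. Losing Drp1 in Purkinje cells impairs coordination, and a mouse that barely moves could make few errors without remembering anything. To reverse the comparison, however, untreated mice would have to abandon many trials or time out after only a few choices. Walking along flat arms is undemanding, and slowness affects completion time much more than errors. Arms visited and baits eaten will show whether trials were completed.

The 3% DMSO could alter drinking or metabolism, but both groups receive it and are restricted to the same relative weight. If coenzyme Q10 did nothing, solvent effects should shift both groups together and leave their counts similar. A false benefit would require a substantial difference in fluid intake between groups, which there is little reason to expect. Coenzyme Q10 is poorly soluble and will be largely suspended at this concentration, so the bottles need regular mixing and renewal. Settling would reduce the dose and the size of the benefit without changing its direction.

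Given the supposed protection of working memory, the coenzyme Q10 group should make fewer re-entries than the DMSO-only knockouts. The counts may be close at first, while both groups learn the task, with a clearer gap over the later days. The size of that gap cannot be predicted, and it need not represent a return to normal performance.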